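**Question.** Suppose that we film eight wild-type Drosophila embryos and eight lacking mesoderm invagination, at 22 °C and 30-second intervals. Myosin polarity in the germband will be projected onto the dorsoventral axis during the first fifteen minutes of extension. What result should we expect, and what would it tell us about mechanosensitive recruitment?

**Model answer.** The groups differ in geometry, and geometry enters the score. When an incidental trait feeds a measurement, differences in that trait masquerade as differences in the property sought. In calcium imaging, for example, animals with fewer recorded neurons can seem to propagate activity more weakly merely through sampling.

Here the trait is junction alignment. The mutants may show lower, later polarity even with normal recruitment, since a 30° misalignment halves the projection. Calling that a failure of mechanosensing would be unjustified.

Invagination can pull myosin-rich junctions towards the dorsoventral axis, raising projected polarity without enriching them further. Not every laboratory finds the same, so compare orientations in these embryos. Extract each cell's second-harmonic coefficients, a and b, from intensity against junction angle, and compute √(a² + b²) before averaging. Compare this amplitude and its rate of change across embryos, with confidence intervals, and examine the enriched junctions' angles separately. A gap that appears only after projection points to alignment.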